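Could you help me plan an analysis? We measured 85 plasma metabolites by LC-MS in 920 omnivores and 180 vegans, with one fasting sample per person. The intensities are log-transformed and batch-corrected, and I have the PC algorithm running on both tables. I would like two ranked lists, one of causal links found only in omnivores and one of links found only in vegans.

Two single fits would mislead you, because weak shared links surface more readily among omnivores. Refit on many resamples and record each link's frequency.

For omnivore-only links, bootstrap both groups at full size and rank by omnivore minus vegan frequency. Some shared links will intrude, but shrinking the omnivore group usually sacrifices more signal than it removes bias.

For vegan-only links, repeatedly draw 180 omnivores without replacement and subtract those frequencies from the vegan bootstrap frequencies. Matching costs no vegan data here, and generally preserves or improves ranking quality measured by AUROC.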